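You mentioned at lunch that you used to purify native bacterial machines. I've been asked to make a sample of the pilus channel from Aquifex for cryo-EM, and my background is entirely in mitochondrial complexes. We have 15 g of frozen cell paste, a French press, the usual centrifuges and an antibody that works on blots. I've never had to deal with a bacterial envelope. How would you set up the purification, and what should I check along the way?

I'd isolate membranes, extract with detergent and purify by size, much as for a respiratory supercomplex. Assuming your target is the secretin PilQ, expect a sturdy ring of roughly a megadalton. The new difficulties are that outer membrane resists mild detergents and peptidoglycan can trap the channel.

Start with 3 g of paste. Resuspend at 5 mL per gram in 50 mM Tris pH 8, 150 mM NaCl and protease inhibitors, with DNase and 1 mM magnesium. Press two or three times at about 16,000 psi, clear at 6,000 g for 15 minutes, and pellet membranes at 150,000 g for an hour. Treat these with 0.5 mg/mL lysozyme and 5 mM EDTA for 30 minutes at room temperature.

Screen extraction at about 5 mg/mL protein using 1 to 2% DDM, Triton X-100 and Zwittergent 3-14, at room temperature and 45 °C, since thermophile membranes often dissolve better warm. Spin at 20,000 g for 20 minutes and blot both fractions. Your usual long ultracentrifuge clearing spin could pellet the channel itself. Choose the mildest condition that works. If DDM leaves it insoluble, use that as a wash before the stronger detergent.

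Scale up and run a 10 to 40% sucrose gradient in 0.03% DDM, trying 100,000 g for 12 to 16 hours and checking the bottom too. Finish on Superose 6 to remove sucrose, adding anion exchange beforehand if needed. Your antibody may not recognise folded protein, so test it before relying on affinity capture.

Blot every fraction, including the wells and stacking gel, because secretins often survive boiling in SDS. Hot phenol treatment can release the monomer. Check peak fractions by negative stain for rings and barrel-like side views, and confirm by mass spectrometry, as chaperonins can fool you. If OmpA-like wall-binding proteins dominate, leftover peptidoglycan may be tying them into large particles, and detergent should make it easier to digest. Pellet some extract at 140,000 g for 40 minutes, resuspend in detergent buffer with the same lysozyme and EDTA for 15 minutes at 37 °C, then repellet and check whether they stay in the supernatant. Expect perhaps tens of micrograms of channel, so plan on thin carbon or graphene oxide grids, which work at around 0.05 to 0.1 mg/mL.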